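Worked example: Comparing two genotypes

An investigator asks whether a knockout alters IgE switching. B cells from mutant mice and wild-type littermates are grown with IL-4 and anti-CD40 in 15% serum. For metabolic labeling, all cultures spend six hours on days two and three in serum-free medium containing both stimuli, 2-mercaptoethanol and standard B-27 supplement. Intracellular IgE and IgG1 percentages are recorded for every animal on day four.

Compare the IgE-positive percentages directly between genotypes, using animals as replicates, and report the difference with its confidence interval. Analyze IgG1 likewise.

Brief serum withdrawal distorts such assays when it deprives cells of glucocorticoids, depressing IgE while IgG1 looks normal. Unsupplemented labeling medium would therefore need roughly 100 ng/mL corticosterone or dexamethasone. Here, however, the medium includes B-27, which already contains corticosterone and fully sustains IgE switching through these intervals. The ordinary analysis is sound, and no additional steroid or correction is required.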